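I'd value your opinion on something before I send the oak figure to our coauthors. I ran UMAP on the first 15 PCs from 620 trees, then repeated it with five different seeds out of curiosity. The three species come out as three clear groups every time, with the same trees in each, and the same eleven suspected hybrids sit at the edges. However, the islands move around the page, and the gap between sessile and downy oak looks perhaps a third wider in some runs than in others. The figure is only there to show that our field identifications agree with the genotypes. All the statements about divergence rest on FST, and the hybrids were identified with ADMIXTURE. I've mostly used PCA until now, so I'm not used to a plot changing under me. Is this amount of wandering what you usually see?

Yes, that much wandering is normal for UMAP, and I'd send the figure. Its optimisation is random and mainly preserves which trees are neighbours, so the positions of the islands and the gaps between them vary from run to run. What matters for your purpose is that the same trees group together every time, and they do.

Before sending it, I'd make a few finishing touches:

- Keep your original run and save its coordinates, since even a fixed seed can give a different layout after a software update.
- Colour the trees by field identification and give the eleven ADMIXTURE hybrids their own symbol, so the agreement is easy to see.
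- Report the 15 PCs, n_neighbors, min_dist, seed and package version in the methods.

The caption could say, "Group membership was consistent across five random seeds; distances between clusters do not represent genetic divergence." If a coauthor wants spacing they can interpret, PC1 against PC2 makes a useful supplementary panel.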